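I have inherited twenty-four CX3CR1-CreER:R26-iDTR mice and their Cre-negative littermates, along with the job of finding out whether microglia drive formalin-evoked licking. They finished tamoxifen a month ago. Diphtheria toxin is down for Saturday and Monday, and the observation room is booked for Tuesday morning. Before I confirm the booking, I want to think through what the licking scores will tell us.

Which cells will be missing on Tuesday? The month's wait spares blood monocytes and paw skin macrophages, but the toxin will still kill resident macrophages in the dorsal root ganglia (DRG). They can promote pain too, so I would probably be measuring two losses and crediting both to microglia.

Thursday is better. With Monday as day 0, DRG macrophage numbers should be back on day 3, while spinal microglia stay largely absent through day 4. I'll inject formalin and score licking that day.

That timing is thinly supported, so I need a pilot first, even if dosing slips: about six mice each before toxin and on days 2, 3 and 4. I'll count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin, then divide by control densities. I want the earliest day with DRG and skin near one and cord still low.

I'll stain those tissues from the tested mice too. Losing only second-phase licking wouldn't establish selectivity, since macrophage depletion can do that. And with brain microglia also gone, I can't call any effect spinal.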